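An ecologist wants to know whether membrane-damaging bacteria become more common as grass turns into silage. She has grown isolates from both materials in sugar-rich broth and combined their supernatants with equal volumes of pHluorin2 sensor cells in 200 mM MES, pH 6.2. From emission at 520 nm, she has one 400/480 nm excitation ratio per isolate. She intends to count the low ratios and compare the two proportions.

Each ratio presupposes two excitation peaks. Acidic, lactate-rich broth can dim and erase them despite MES, adding or concealing hits, so her proportions could reflect acid production.

Two points cannot establish curvature, but a third at 440 nm can. A parabola through readings 40 nm apart has quadratic coefficient a = (F400 − 2 × F440 + F480)/(2 × 40²). A trough requires a > 0.

She should therefore adjust supernatants to pH 6.2 with NaOH, remeasure, and classify only wells satisfying that inequality, retesting the rest. Since the effect's prevalence is uncertain, she should also scan raw and neutralized controls.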